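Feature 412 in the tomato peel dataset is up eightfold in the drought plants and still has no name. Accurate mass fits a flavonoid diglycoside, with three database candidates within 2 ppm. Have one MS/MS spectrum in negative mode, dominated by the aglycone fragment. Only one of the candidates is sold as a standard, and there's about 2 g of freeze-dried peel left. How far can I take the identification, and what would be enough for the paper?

For now I can report a putative flavonoid diglycoside (MSI level 3), which is enough unless the paper's argument depends on the exact compound. An aglycone fragment alone won't establish the sugars or their positions.

I'll buy the standard, compare retention and MS/MS, and spike it into the extract. A match supports level 1 if the method separates the isomers, so I'll confirm on a second column chemistry. A mismatch eliminates that candidate. Low collision energies and positive mode should help reveal sequential sugar losses, and I'll check that 412 isn't an in-source fragment of something larger.

If it remains ambiguous, acid hydrolysis of extract from about 50 mg of peel can identify the aglycone against cheap standards. Linkages would need NMR, and 2 g probably won't yield enough unless the compound is abundant.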